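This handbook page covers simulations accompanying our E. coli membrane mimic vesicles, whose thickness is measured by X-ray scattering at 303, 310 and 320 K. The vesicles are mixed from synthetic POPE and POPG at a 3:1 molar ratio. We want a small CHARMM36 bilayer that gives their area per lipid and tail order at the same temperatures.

Natural extracts owe some fluidity to chain variety, so trimming them can over-order a model. Preserving saturation and replacing Δ11 with Δ9 may compensate, though mixed results make checking necessary. These vesicles contain just two synthetic lipids, so nothing is being trimmed.

1. Build POPE and POPG at 3:1, because that is the complete composition.
2. Leave the tails unchanged, because the sample really is 50% saturated.
3. Equilibrate at each temperature and compare with the scattering data, as the routine check on the force field.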